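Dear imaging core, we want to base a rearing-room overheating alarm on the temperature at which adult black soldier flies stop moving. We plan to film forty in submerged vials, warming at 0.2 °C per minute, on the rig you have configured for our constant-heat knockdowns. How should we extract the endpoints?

You would be taking a final detection from a system tuned for another job. Such readings run early when weak signals are lost and late when noise gets through, and the balance needn't survive a change of procedure.

Last movement can be much too early under constant heat, yet too late on a ramp with the same threshold, probably because bubbles or debris count as motion after coma. Evidence is thin, but overestimation is your likelier error. A detection ten minutes late adds 2 °C, so your alarm could be set too high.

Please validate the ramp separately. Send dead flies for a full run so that we can measure its noise. We'll subtract that from 15-second activity bins and review endpoints that trail the collapse in activity. Score a subset by eye as well, and use automated minus manual values to establish the sign and size of the error before choosing the alarm setting.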